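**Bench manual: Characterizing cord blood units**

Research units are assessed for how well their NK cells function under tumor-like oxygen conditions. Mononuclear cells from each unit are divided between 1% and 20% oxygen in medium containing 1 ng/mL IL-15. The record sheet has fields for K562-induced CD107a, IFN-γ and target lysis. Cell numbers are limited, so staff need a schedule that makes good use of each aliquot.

1. **Establish timing on a few units at days 3 and 7.** These expectations rest on limited donor blood evidence and may not transfer to cord blood.
2. **Leave the mononuclear fraction whole.** NK enrichment can hide suppression of the K562 response.
3. **Load a cell-division dye at setup.** Oxygenated controls proliferate and produce less cytokine, while hypoxic cells mostly stay undivided.
4. **Take CD107a and IFN-γ on day 3 unless the pilot indicates otherwise.** One convenient harvest at a week can flatter a unit, because degranulation converges and the IFN-γ difference changes sign.
5. **Keep oxygen unchanged through the five-hour stimulation.** Subtract the target-free percentage in each arm, then divide the 1% value by the 20% value. Record all three numbers so that weakening controls are apparent.
6. **Recheck IFN-γ ratios above 1 within a single generation.** Movement toward 1 suggests a growth effect.
7. **Fill in the lysis field from a direct killing assay on day 7.** Normal CD107a at that point can coexist with defective killing.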